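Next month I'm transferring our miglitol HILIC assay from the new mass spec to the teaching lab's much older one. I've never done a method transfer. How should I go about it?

Keep the chemistry the same, retune the mass spec, and then compare the same samples on both instruments. Sensitivity is the main risk, so try your lowest standard there before next month.

- Write down acceptance criteria first. Typical bioanalytical limits are 15% for bias and CV, or 20% at the quantitation limit.
- Bring your own column and mobile phases. Flush out old salts with water before switching to acetonitrile, and check the needle wash, since aqueous wash reaching the column spoils HILIC peaks.
- Infuse miglitol and your internal standard to optimize the source and collision energies, which rarely transfer directly. Start from your current transitions, usually 208 to 146 for miglitol, and aim for 12 to 15 points per peak.
- Run a full scan through the column at your working flow. Unheated probes can favor an amine's acetonitrile adduct, so check whether miglitol gives 249. If that dominates despite strong drying, lower the nebulizing gas and LC flow, or validate 249 as the precursor, ideally against labeled miglitol's adduct.
- Equilibrate for at least 30 column volumes. If the LC also differs, adjust for its dwell volume and widen the acquisition window.
- Run a curve, carryover blanks and five replicates each of quantitation limit, low, middle and high QCs, ideally on three days. Recheck matrix effects, since these depend on the source.
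- Measure 20 to 30 real extracts on both instruments on the same day, looking for consistent bias.

If sensitivity falls short, clean the source, then try injecting more in high acetonitrile or concentrating the extracts. Raising the quantitation limit is simplest if your samples allow it. Book about a week, clear of classes.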